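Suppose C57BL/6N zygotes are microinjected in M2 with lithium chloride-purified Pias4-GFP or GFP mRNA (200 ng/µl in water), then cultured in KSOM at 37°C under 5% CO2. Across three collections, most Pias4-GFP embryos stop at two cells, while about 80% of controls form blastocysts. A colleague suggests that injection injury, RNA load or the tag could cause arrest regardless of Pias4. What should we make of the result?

Let's put the two groups side by side and ask what differs. Both get the needle, the time in M2, the water, RNA purified the same way and the same culture conditions. For injection injury to explain the result, it would have to stop most embryos in one group while letting about 80% of the other reach blastocyst, across three collections. The controls show that the procedure is well tolerated.

Now we take RNA load. Both groups receive 200 ng/µl, so the mass is matched, and because the GFP transcript is shorter, the controls get roughly two to three times as many molecules. A general burden from capped RNA should affect them at least as much. We could imagine a contaminant peculiar to the Pias4 preparation, but with the same purification and such healthy controls, nothing points to one potent enough to cause this arrest.

Then we come to the tag. The controls probably make at least as much GFP and develop well, so GFP toxicity doesn't hold up. A fusion can alter its partner's behaviour, but we would need it to create a strong arresting activity that Pias4 otherwise lacks. That is less likely than an effect of excess Pias4 itself, a nuclear SUMO ligase and transcriptional regulator, arriving just as the embryo must activate its genome.

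So we should take the result as it stands: overexpressing Pias4 blocks most embryos at the two-cell stage, and the GFP control answers our colleague's general objections. The timing fits impaired zygotic genome activation, although arrest alone doesn't establish that mechanism or tell us what endogenous Pias4 normally does. To go further, we would compare a ligase-dead Pias4-GFP at matched fluorescence and measure two-cell transcripts such as MERVL and Zscan4.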